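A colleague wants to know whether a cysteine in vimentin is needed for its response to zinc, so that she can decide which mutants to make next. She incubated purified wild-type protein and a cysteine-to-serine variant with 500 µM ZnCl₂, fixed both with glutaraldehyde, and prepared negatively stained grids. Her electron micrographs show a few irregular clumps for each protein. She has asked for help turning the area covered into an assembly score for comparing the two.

A score from these grids could send her after the wrong mutants. Zinc can assemble vimentin into bundles big enough for light microscopy while leaving grids nearly bare. Poor adsorption or loss during washing is the likely, though untested, reason. Two proteins could therefore score alike even if only one forms bundles.

She should compare them where they assemble. For each, mix 5 µL of 10 µM protein in 5 mM PIPES, pH 7.0, 0.1 mM DTT with 5 µL of 1 mM ZnCl₂ directly on a slide. Cover, keep from drying for 15 minutes at room temperature, and survey wide fields by differential interference contrast without washing. Include salt-free and protein-free slides, and titrate up to 2.5 mM final zinc, where bundling is best documented for hamster vimentin.

For a number, spin parallel reactions at 100,000 × g for 30 minutes and calculate pellet/(pellet + supernatant) from equivalent gel loadings. Grids remain useful for checking that both proteins form filaments in 150 mM NaCl. The next mutants should wait for these comparisons.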